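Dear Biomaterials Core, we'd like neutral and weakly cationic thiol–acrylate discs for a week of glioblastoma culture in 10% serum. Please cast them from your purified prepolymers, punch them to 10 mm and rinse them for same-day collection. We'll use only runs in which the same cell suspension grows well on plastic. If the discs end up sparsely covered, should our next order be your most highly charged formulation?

Unhealthy cells would be the usual suspect, but your plastic controls will exclude them. We would look instead at the fact that the finished article is never purified, only its components. Processing can leave inhibitors inside a material, and a redesign that overcomes them is easily mistaken for proof that the original design was inadequate.

With these discs, a rinse can leave colonization badly suppressed, probably by free polymer or solvent seeping out. High charge masks that, so your second order might work beautifully and persuade you to abandon perfectly usable gels. Neutral discs can match highly cationic ones after thorough cleaning, although the evidence comes from a single cell line.

We suggest ordering the same formulations, plus the highly charged one for reference, each in three preparations. One would be rinsed only, and another given an hour in 70% ethanol. The third would be dialyzed for several days in excess water, renewed daily, before the ethanol. Wash them all three times in sterile PBS, equilibrate in medium for an hour at 37°C and seed together. Record density and shape on days 3 and 7, since cells on weakly charged gels may stay rounded even when numbers recover. Move to higher charge only if the dialyzed discs still fall short.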